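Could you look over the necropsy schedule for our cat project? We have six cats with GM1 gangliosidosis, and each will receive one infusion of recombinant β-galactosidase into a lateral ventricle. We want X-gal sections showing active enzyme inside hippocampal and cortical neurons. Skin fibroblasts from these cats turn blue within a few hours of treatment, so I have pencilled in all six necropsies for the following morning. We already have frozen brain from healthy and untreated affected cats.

I would spread those necropsies over several days, starting at 48 hours. Fibroblasts are bathed directly in enzyme, whereas a ventricular dose must cross tissue to reach neurons. In mice, staining stays mostly around vessels through the first day, and hippocampal neurons turn positive at about two days. Your morning collection could make successful delivery look like failure.

That timing has thin support and may differ in cats or in cortex, so treat this as a pilot.

1. Collect two cats at 48 hours, two at 96 hours and two at about six days.
2. Stain healthy tissue alongside for the neuronal pattern, and untreated affected tissue for background.
3. Score neurons and vessels separately in each region.
4. If only vessels stain, look later before altering the dose.

Waiting probably costs little. The fraction of internalized activity left after time t is 2^(−t/H). Taking the fibroblast half-life of about nine days as H, roughly three quarters remains after four days, although neurons may lose it at a different rate.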